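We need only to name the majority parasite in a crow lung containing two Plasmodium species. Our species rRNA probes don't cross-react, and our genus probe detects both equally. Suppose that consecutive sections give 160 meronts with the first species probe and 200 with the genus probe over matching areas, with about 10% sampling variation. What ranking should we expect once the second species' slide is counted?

Mistaking one species for the other would be most people's concern, but your probes don't cross-react.

Comparing separately recognised targets does invite another error, since the less detectable one reads low. Species probes can miss meronts in mixed infections, and yours may. To reverse a ranking, though, enough meronts must remain unaccounted for to put the apparent loser ahead.

Your first species already claims 160 of 200. Even if all the rest belonged to the second, it would have only about 40, and your sampling variation cannot bridge that distance. Expect the first species to remain the majority whether the last slide shows five meronts or forty. Count it as planned and report the ranking.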